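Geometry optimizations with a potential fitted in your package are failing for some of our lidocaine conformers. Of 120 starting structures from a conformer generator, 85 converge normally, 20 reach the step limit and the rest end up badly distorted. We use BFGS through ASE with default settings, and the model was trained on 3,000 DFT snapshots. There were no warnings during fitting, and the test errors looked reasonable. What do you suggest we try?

Most likely, the distorted structures have left the region your training data covers, while the 20 may just be slow.

1. Run DFT on a few frames where distortion begins. If the model's energy falls while DFT's rises, add 100 to 200 such frames plus diverse conformers, and refit with a repulsive core. If it's linear ACE or similar, also fix the one-body terms to isolated-atom energies, since subtracting the training mean can let unsampled twists and stretches run downhill.
2. Check the starting structures for clashes, and pre-relax them with MMFF or GFN2-xTB. Reduce maxstep from 0.2 to 0.05 angstrom, or try FIRE, to avoid overshooting.
3. Inspect the 20 logs. Steadily falling energy suggests soft torsions, so continue for another 1,000 steps. If it oscillates, try BFGSLineSearch and check forces against finite differences.

Finish any stubborn cases with DFT, and check bonding in the 85 successes too, since convergence doesn't guarantee a sensible structure.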